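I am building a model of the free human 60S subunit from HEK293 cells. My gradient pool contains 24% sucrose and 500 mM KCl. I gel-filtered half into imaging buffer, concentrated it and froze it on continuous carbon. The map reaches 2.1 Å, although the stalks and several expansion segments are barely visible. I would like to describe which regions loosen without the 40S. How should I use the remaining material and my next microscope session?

Density fades whenever a region differs among the particles being averaged, whether through natural motion or damage. Your gel filtration removed sucrose, which may protect free subunits at the concentrator membrane or the air–water interface. Without it they can aggregate or lose peripheral order, even on carbon and with an excellent core. Use the remaining half to test that first, keeping sucrose through both concentration and freezing.

1. Dilute the pool once, sixfold, to 12% sucrose and 100 mM KCl. Each diluent concentration is (6 × target − pool)/5, so you need 9.6% sucrose and 20 mM KCl. Include 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT.
2. Concentrate by ultrafiltration to about 2 µM, with no further exchange. You can snap-freeze this stock.
3. Just before making grids, dilute tenfold into 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT. You now have 200 nM subunits in 1.2% sucrose. For any other dilution, adjust sucrose separately.
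4. Put 4 µL on glow-discharged thin carbon at 4 °C, wait 40 seconds, blot and plunge.
5. Screen somewhat higher and lower sucrose levels for aggregation and contrast. If you can, record tomograms to check ice thickness, particle depth and crowding at hole edges.
6. Reconstruct old and new data with equal particle numbers, filter both to about 6 Å, and inspect the periphery. Note whether the weak regions lie on one face that could meet an interface.

Density that returns points to a preparation artefact and should not be attributed to the absent 40S. Expect the L1 stalk and expansion segments to remain less well resolved than the core, because they do move. The recipe rests on only a few preparations, and its mechanism and optimum are unsettled, so let your own comparison decide.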